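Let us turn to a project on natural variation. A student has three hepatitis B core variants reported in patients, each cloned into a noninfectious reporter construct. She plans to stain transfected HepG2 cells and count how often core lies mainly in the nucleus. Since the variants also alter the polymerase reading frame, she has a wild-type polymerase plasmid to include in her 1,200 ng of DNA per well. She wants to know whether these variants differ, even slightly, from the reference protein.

Keep the polymerase plasmid below one-fifth of the core plasmid by mass. Divide the total DNA by six and you have her ceiling, 200 ng. She might use 150 ng with 1,050 ng of each core construct.

Why not give every cell plenty? Because polymerase supplied this way tends to retain core in the cytoplasm, and slight nuclear shifts are probably the easiest to lose.

Now, this guideline arose in Huh7 cells and has no published dose-response curve behind it. In HepG2 she must check it, stepping polymerase down to zero against a constant amount of a nuclear mutant, with empty vector making up the difference. She should also run each variant without polymerase and believe shifts that point the same way in both conditions.

And remember that her reference moves too. Wild-type core can be nuclear while scarce and become cytoplasmic as it builds up. She therefore maps it across doses and times, matches dose, harvest and antibody in every comparison, and blots to show that the variants express comparably.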